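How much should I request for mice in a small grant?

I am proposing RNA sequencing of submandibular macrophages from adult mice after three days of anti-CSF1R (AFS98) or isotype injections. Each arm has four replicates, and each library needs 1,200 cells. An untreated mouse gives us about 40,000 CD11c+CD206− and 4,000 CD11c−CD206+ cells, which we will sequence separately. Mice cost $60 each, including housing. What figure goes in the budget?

Best answer: Request a provisional $2,760, because the cost hinges on how many cells of each subset survive.

Both need CSF1R to develop, but that does not make them equally sensitive to brief blockade. CD11c+ cells drop sharply. CD206+ cells are relatively spared in some labs and markedly depleted in others, for untested reasons. Total macrophage counts would hide this difference.

For now, assume that only 5% of each remains, leaving 2,000 and 200 cells per mouse. Mice per replicate equals required cells × safety factor ÷ treated yield, rounded up, taking the larger subset result. Here, 1,200 × 1.5 ÷ 200 gives nine. You therefore need 36 treated mice, four controls and, say, six pilot mice, making 46.

Run the pilot first, with three treated and three isotype animals on your exact regimen. Count each subset per gland, and stain sections for IBA1 and CD163 to distinguish loss from poor extraction. Then recalculate before ordering. If CD206+ retention were 0.75, CD11c+ cells would become limiting, and one mouse per replicate would suffice.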